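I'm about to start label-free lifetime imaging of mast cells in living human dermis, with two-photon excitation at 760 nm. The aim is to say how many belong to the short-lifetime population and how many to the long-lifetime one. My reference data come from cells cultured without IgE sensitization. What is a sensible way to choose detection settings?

Most people would first make sure they can see whichever population is fainter in culture, the short-lifetime one. In skin, however, those presumed mast cells are about two and a half times brighter, leaving the long-lifetime population at risk of undercounting. Run a skin pilot at matched depth and power. If the weakest cells stand well above threshold and background, keep your settings. If they don't, try a lower threshold or a longer, safety-checked exposure. Recovery isn't assured, so accept extra objects only when their size, shape, granularity and lifetime fit.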